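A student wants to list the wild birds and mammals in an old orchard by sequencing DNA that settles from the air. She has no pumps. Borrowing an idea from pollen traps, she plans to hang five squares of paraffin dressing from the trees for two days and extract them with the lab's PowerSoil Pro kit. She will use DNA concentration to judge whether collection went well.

**1. What should she change first, and why?**

She should replace both collector and kit, using dry sterile cotton gauze with DNeasy Blood & Tissue, a one-hour lysis and no bead beating. Trapped particles help only if their DNA extracts and amplifies. This pairing may give about twice the taxa that paraffin does, but cotton with another kit can lose most of that advantage.

**2. Would adhesive PCR plate seals be a good alternative?**

No. Their extracts tend to give multiple off-target bands, and changing kits, altering lysis or removing inhibitors is unlikely to cure this.

**3. How should she judge success?**

She should hang more than twelve squares, amplify with both general vertebrate primers and mammal primers with a human blocker, and count wild taxa per square, listing domestic animals separately. DNA concentration is a poor guide to richness. If cumulative taxa are still rising, she needs more squares. The evidence for cotton is limited and may partly reflect collector size, so she can check by hanging equal-sized alternatives side by side.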